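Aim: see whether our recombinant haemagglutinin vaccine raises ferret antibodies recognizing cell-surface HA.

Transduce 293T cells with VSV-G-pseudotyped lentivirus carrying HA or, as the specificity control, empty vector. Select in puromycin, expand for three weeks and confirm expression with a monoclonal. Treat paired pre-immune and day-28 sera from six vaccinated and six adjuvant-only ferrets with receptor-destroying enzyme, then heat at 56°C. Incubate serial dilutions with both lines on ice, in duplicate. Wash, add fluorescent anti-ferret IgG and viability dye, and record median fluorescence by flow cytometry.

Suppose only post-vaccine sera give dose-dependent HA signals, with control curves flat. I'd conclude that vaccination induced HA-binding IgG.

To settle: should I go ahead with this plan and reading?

Staining transduced cells with serum normally assumes that IgG stays on the cell because it recognizes the introduced protein. HA complicates this because it binds sialic acid and could itself capture serum glycoproteins, including some IgG. Empty-vector cells would not reveal that effect. Here, however, receptor-destroying enzyme removes the relevant sialic acids, and any remaining capture should also appear with pre-immune and adjuvant-only sera. Their lack of signal argues strongly against it, and also against earlier influenza exposure or an infection spreading through the colony.

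Antibodies to something other than HA are the next possibility. A recombinant vaccine can contain host-cell proteins, and ferret sera may react naturally with human cells, but either response should also stain the empty-vector line. VSV-G carried over from transduction should be negligible after three weeks of expansion and would be common to both lines anyway.

Sample handling could conceivably distort the signal. Heating at 56°C inactivates complement and the added enzyme while largely sparing IgG, and all sera receive the same treatment. Incubation on ice limits internalization, while the viability dye allows exclusion of dead cells that bind antibody nonspecifically or expose internal antigen. HA on 293T cells may remain uncleaved and carry different glycans from the vaccine, but the precursor displays most of the relevant epitopes. Such differences would be more likely to hide some antibodies than to create a vaccine-dependent signal.

The plan can go ahead unchanged. If only post-vaccine sera give dose-dependent staining and the control curves stay flat, the risk of an artefact is low, and it can be concluded with high confidence that vaccination induced IgG recognizing cell-surface HA. That reading appropriately claims binding, without implying neutralization or protection.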